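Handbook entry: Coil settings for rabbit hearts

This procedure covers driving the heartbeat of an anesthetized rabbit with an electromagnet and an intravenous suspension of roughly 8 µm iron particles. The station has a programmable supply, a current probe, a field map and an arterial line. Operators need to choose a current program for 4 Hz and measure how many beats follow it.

Once pacing begins, leave the field completely off for most of every cycle. Keeping some current on saves particles but nearly eliminates capture, apparently because they must loosen before they can hit the wall again.

1. Apply steady current during injection and for 30–60 seconds afterward, because injecting while pulsing works poorly. The rat values of about 0.2 T and 42 T/m at the target are a starting point.
2. Change to square pulses at twice that current, with 40 ms on and 210 ms at zero. Do not widen the pulses to save iron, since a brief gap also suppresses capture.
3. Verify that the measured current falls to zero, and use a low-coercivity core, since a core that stays magnetized keeps pulling.
4. Count synchronized beats on the arterial trace, because the coil distorts the ECG.
5. Accept fading, which probably reflects washout. Capture may last only seconds.

These settings rest on limited evidence from other species. If you try another off-time, compare its capture against the program above.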